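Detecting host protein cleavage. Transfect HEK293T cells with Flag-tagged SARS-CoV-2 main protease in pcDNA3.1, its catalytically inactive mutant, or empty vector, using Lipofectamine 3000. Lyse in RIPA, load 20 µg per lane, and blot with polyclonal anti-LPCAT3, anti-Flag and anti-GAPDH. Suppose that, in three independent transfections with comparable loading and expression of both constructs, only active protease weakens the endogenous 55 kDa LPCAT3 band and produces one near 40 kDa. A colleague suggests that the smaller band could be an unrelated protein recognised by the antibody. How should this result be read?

Let's start with what an unrelated protein would have to do. Polyclonal antibodies do cross-react, but an ordinary background band would appear in all three lanes. Ours would have to appear only with active protease, just as the 55 kDa band weakens, in three separate transfections. That is possible, but it needs two effects where cleavage needs one. Could we be seeing the tagged protease, which runs in the mid-30s? The inactive mutant is equally abundant and gives no such band, so that is unlikely too.

Next, we ask who does the cutting. The mutant shows that catalytic activity is required, but the viral enzyme could activate a host protease or keep working after lysis. Those possibilities affect how and when cleavage happens, while leaving LPCAT3 as the likely source of the fragment.

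So we read this as good evidence that endogenous LPCAT3 is cleaved in a manner dependent on main protease activity, giving a fragment near 40 kDa. The remaining 15 kDa or so could easily run off the gel or lack recognised epitopes. Loss of both bands after LPCAT3 knockdown would confirm their identity, and we would need purified proteins to claim direct cleavage.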